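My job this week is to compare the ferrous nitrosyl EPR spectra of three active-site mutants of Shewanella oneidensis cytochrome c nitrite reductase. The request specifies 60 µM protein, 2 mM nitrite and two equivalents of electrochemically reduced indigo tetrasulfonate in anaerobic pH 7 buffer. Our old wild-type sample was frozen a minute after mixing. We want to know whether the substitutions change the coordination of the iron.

If I copy the wild-type schedule, I may see very little. Mutants can take over an hour to accumulate nitrosyl, apparently because the proximal ligand must slowly let go to pull an uphill reduction along. Yet waiting alone will not do, since NO leaks away while turnover spends my two equivalents.

I therefore need an NO reservoir to keep the sites filled, which could give me two to three times the signal. I will make 20 mM DEANO (diethylamine NONOate) in anaerobic NaOH at pH 11 or higher. Each mutant gets 30 minutes with nitrite and dye, then DEANO to 1.8 mM, then 60 minutes capped before anaerobic freezing.

That schedule is only a starting point. I will try each mutant at 10 µM with the same ratios, watching for the rise at 375–380 nm and the fall near 410 nm to finish. Dye color would mislead me because it also reflects turnover.

Since coordination is our question, I will save matched tubes before donor addition and simulate both five- and six-coordinate contributions. My report should mention that a five-coordinate product may lie outside the catalytic cycle.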